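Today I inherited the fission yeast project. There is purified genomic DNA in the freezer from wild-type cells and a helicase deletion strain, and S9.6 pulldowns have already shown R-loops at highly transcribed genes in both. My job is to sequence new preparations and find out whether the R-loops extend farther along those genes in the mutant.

I need fragment ends set by the R-loop itself. With restriction enzymes, a short hybrid and a longer one inside the same fragment could look identical.

S1 crosses my mind, but it can misplace junctions and gives less faithful strand-specific maps. Mung bean nuclease is the one to order, because it clears the displaced strand and cuts where hybrid meets duplex, leaving the hybrid recoverable.

I'll start at 5 U per 100 µl, overnight at 37 °C. That is an Arabidopsis dose for TaKaRa's enzyme, so I'll bracket it and keep whichever amount sharpens edges while retaining our known peaks. Both strains then get the same dose and DNA load, followed by phenol-chloroform, sonication to roughly 250 bp, S9.6 capture and single-stranded library preparation. I'll compare the positions where read starts accumulate.

I also want an RNase H-treated aliquot, which should go blank, and a restriction library, which should agree on loci and strands. Any extension I find will describe the population average, and I won't trust a tiny shift without testing accuracy on a synthetic junction.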